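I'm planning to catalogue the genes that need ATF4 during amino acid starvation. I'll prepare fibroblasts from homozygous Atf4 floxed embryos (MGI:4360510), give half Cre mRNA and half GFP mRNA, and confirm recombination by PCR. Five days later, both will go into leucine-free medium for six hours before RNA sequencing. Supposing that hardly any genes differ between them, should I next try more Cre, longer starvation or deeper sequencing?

Look first at what the two halves share. Both come from modified material, and nothing unmodified is being measured. If the starting material already does what the treatment is meant to do, subtraction removes the very effect you want. An antiviral coating can seem useless beside bare steel, because steel itself cuts recoverable virus during long wet contact. It takes an inert plastic surface to reveal this.

Your GFP-treated cells are the steel. If the insertion has already disabled Atf4, Cre has nothing to remove, and real targets will appear independent of ATF4 despite a perfect recombination PCR.

This particular allele has been found to act as a null without Cre, because its loxP cassette disrupts the splice donor after exon 1. The protein evidence comes from sensory ganglia, but fibroblasts are probably affected too, and none of your three options would then help.

Sequence across both insertions. Intercross heterozygotes, prepare wild-type and homozygous fibroblasts without Cre, and blot for ATF4 after thapsigargin, since resting cells contain very little. Confirm the stress with an ATF4-independent marker, such as Xbp1 splicing. If only the wild types induce the protein, drop the Cre step and build your catalogue by comparing starved homozygous and wild-type cells.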